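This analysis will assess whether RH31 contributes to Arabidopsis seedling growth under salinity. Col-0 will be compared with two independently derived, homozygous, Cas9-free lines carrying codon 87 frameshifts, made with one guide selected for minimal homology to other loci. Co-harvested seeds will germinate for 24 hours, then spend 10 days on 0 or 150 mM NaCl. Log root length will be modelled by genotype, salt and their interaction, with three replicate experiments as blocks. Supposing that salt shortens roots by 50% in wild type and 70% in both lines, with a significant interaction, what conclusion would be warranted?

Under salt, wild-type roots retain 0.5 of their control length and edited roots retain 0.3. The ratio is 0.6, giving an interaction of about −0.5 in natural log units. Because the model works on proportions, a line that simply grew more slowly by the same factor on both media would show no interaction. Neither response is near zero growth, so the assay has not bottomed out.

One alternative is that another mutation causes the sensitivity. Transformation can leave insertion scars and scattered mutations, but these differ between independent lines. Even if each line had a generous chance, roughly one in a hundred, of acquiring an unrelated salt-sensitive mutation, the chance of both doing so would be about one in ten thousand. The shared guide deserves more thought, since it could cut the same off-target site twice. However, that requires a closely matching sequence, efficient cutting, homozygous inheritance in both lines and a gene affecting salt tolerance. With a guide selected for minimal homology and Cas9 segregated away, this is far less likely than an effect of the two known frameshifts, which should remove the helicase core.

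Timing could also mislead, since seedlings transferred at 24 hours are barely germinated and salt could prolong a small developmental lag. To explain roots 40% shorter than expected, however, the extra delay would have to consume roughly four of the ten days. Co-harvested seeds started without salt are unlikely to differ that much, and the ordinary lag of a few hours would have little effect.

The warranted conclusion is that RH31 contributes to seedling root growth under 150 mM NaCl, and that its disruption increases salt sensitivity, reducing relative root length by about 40% compared with wild type. Complementation would add confirmation, but the two concordant lines already support this conclusion. The mechanism, including whether the stress is ionic or osmotic, remains open.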